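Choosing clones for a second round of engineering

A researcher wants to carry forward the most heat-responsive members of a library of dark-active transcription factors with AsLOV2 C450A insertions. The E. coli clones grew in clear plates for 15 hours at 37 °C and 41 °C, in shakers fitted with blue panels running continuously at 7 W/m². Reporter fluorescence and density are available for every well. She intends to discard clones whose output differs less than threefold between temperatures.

The panels were on for 15 hours, delivering about 380 kJ/m² (irradiance multiplied by seconds). C450A tolerates brief handling light, but such prolonged exposure can turn hybrids off at 37 °C. An excellent heat switch may then look dim at both temperatures and be discarded. Regrow the library in darkness, divide fluorescence by density, and rank clones by the 37 °C value over the 41 °C value, checking that an insert-free control stays bright. Light sensitivity can differ among variants, so no single correction will rescue the existing ranking.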